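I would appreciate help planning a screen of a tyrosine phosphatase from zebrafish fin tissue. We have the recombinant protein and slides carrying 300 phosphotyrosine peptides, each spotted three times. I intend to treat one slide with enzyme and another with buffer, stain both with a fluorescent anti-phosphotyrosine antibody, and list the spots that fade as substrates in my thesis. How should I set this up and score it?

Your scanner will measure antibody binding, which can fall without any phosphate leaving the peptide. Limited evidence from the phosphatase XopH suggests that even an inactive mutant may give hits, so your substrate list needs to rest on measured product.

Start with six slides: two with buffer, two with enzyme and two with a catalytic mutant. Use both proteins at the same concentration, such as 10 µg/mL for 2 hours. Triplicate spots cannot show differences between slides. Score loss as 1 − (treated signal / buffer signal), with one cutoff, say 70%, throughout, including buffer against buffer.

If buffer gives hits or duplicates disagree, work on staining and normalization. If mutant hits recur, try stripping all slides before staining with 6 M and then 3 M urea, 20 minutes each. Recovered signal indicates that protein was covering the epitope, while continued loss means you should test the mutant preparation for activity in solution.

If only active enzyme gives hits, assay those candidates as soluble peptides beside a known substrate and a random non-hit. List as substrates the ones that yield dephosphorylated product by HPLC.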